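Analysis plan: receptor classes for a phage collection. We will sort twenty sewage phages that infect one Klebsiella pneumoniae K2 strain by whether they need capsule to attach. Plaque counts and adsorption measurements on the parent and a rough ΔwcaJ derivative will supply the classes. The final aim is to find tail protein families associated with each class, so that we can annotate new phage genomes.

The associations depend on correct classes, which ΔwcaJ alone cannot supply. In strain K7, rough, plaque-resistant ΔwcaJ cells retain large polysaccharide and adsorb most GH-K3 phage within an hour, while a similar-looking mutant adsorbs almost none. Findings vary among laboratories, so we will check our host before classifying anything.

Every phage will be tested on at least two different capsule mutants, since that choice can shift binding about tenfold. We will sample at 10 and 60 minutes, using 2 × 10⁹ CFU/ml and 2 × 10⁷ PFU/ml at 37°C. The adsorbed fraction will be 1 − (free titre ÷ cell-free control titre). Parent samples will be taken before progeny appear.

For mutants that bind, purified polysaccharide will be compared with the parent's on 12% SDS-PAGE stained with alcian blue.

Phages that bind the parent but stay at background on the mutants for an hour will count as capsule-dependent. Those that bind cells chemically shown to lack capsule will count as capsule-independent. The rest will remain unassigned and be excluded from the tail protein analysis.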